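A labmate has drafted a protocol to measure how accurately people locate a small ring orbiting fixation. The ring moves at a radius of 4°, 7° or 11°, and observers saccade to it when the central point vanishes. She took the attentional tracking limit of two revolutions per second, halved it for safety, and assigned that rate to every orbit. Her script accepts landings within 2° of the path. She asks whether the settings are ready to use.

Halving the tracking limit is not enough, because saccades deteriorate much earlier than attention does. On her outer orbit the ring moves at about 69°/s, where she should expect the eye to stop roughly a third short. Her acceptance window would reject typical saccades there and make the remainder look reassuring.

She should derive the rates from the smallest acceptable ratio of amplitude to radius. That ratio is approximately 0.39 + 0.56 exp(−0.010v), with v in degrees per second. Holding it at 0.85 allows about 20°/s. Divided by each circumference, this gives 0.80, 0.45 and 0.29 rev/s, from the inner orbit outward. A single rate for all three should not exceed 0.29.

She should also remove the window and run a pilot with motionless rings and rates above and below these values, erasing the ring as the saccade starts. Linear speed is not firmly established as the controlling variable, so she should refit with observer random effects, see whether radius still matters, and then finalise the rates.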